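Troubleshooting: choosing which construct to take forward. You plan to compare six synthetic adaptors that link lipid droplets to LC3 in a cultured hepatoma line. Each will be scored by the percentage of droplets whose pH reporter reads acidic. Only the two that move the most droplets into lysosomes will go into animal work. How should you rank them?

Ranking by acidic droplets assumes that every delivered droplet registers, and the bet here is that some won't. In HepG2 cells, tethering dims lysosomal acidity signals and expels triglyceride by lysosomal exocytosis. For each adaptor, image the reporter, a neutral lipid stain and tagged LAMP1 live, and find what fraction of fully enclosed droplets passes your cutoff. If many fail, counting by enclosure is a sensible first try. Measure triglyceride in cells and medium too, since neither count includes exported cargo. Keep the reporter ranking only if nearly all enclosed droplets pass throughout and export is negligible.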